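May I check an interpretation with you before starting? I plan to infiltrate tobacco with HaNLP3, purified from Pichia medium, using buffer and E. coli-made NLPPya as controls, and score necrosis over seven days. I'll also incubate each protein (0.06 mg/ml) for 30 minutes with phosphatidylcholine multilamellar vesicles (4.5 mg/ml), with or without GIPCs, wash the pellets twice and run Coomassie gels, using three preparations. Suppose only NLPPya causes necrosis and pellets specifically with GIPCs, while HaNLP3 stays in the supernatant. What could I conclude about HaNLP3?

Let's start with what the controls establish. NLPPya shows that the leaves respond and the vesicles present usable GIPCs, while vesicles without GIPCs rule out simple precipitation. Finding HaNLP3 in the supernatant shows that we haven't just lost it.

We do have different expression hosts, so could Pichia sugars mask binding? They would need to cover the binding region or disturb the fold on nearly every molecule, since an unblocked fraction could still bind. That is possible, but HaNLP3 is naturally secreted by a eukaryote, so secretion from yeast is a reasonable way to make it. It also comes from a biotrophic downy mildew whose NLPs are known to be non-necrotic, so we have little reason to suspect hidden activity. A heavy smear on the gel would justify checking a deglycosylated sample.

Could washing remove bound protein? We might lose a weak, rapidly reversing interaction, but NLPPya survives the same washes, so the contrast holds.

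We can conclude that this HaNLP3 is non-necrotic in tobacco at the tested dose and lacks the stable GIPC binding shown by NLPPya. Poor binding is a plausible explanation for the missing necrosis, although these results don't prove that it is the only cause.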